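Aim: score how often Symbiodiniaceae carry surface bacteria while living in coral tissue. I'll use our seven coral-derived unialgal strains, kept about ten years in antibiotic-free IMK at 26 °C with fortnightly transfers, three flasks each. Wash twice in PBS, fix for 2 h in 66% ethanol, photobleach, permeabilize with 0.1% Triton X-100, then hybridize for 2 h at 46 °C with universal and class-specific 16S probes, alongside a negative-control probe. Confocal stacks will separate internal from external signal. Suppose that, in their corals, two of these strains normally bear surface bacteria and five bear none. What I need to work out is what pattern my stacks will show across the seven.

Let's draw the alga in two places. In coral, it sits inside a gastrodermal cell, tightly wrapped in a symbiosome membrane, so the host controls what reaches its surface. In our flask, its wall is exposed and leaking organic carbon into the medium. Unialgal means one kind of alga, and without antibiotics we should expect bacteria carried over from isolation or acquired since.

Is that difference large enough to erase our pattern? We have had about 260 transfers, selecting for bacteria that live on algal exudates, and attachment needs only hours to days. To preserve the two-versus-five split, five strains would have to resist colonization for a decade without their hosts. Being bare inside a coral gives us little reason to expect that.

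We might also wonder whether washing, ethanol and Triton strip the surface. They will remove some loose bacteria, but firmly attached cells embedded in surface polymers should largely remain. That could lower our counts, but is unlikely to make whole strains negative. Photobleaching and the control probe help us establish that the signal is bacterial, although they cannot tell us when the association began.

So we should expect surface bacteria in most likely all seven strains, including the five that bear none in coral, with the proportion of colonized cells and the bacterial classes varying among strains. Those scores describe life in culture. To get the frequency in coral, we need to fix coral tissue directly, decalcify and section it, and hybridize with the algae still in place.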